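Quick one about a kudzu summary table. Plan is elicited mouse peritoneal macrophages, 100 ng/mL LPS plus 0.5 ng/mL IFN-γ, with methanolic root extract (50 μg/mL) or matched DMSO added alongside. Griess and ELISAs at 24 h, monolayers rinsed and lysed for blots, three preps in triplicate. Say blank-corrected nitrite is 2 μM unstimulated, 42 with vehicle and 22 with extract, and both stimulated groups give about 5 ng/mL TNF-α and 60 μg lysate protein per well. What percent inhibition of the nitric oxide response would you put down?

The nitric oxide response is the rise above the unstimulated level, which is 42 − 2 = 40 μM with vehicle and 22 − 2 = 20 μM with extract. The question is whether anything besides a smaller response could account for the missing 20 μM.

Cell loss would have to approach half the monolayer. Rinsed wells give the same 60 μg of protein at 24 h, and TNF-α is unchanged. TNF-α accumulates mostly in the first several hours, so alone it could miss late toxicity, but the matching endpoint protein makes substantial loss unlikely.

Substrate exhaustion could cap the vehicle value and understate inhibition. However, 40 μM nitrite plus a comparable amount of nitrate represents roughly 80 μM arginine consumed, against about 400 μM in DMEM or 1,100 μM in RPMI. That leaves considerable room for arginase activity. The nitrite readings also lie within the usual linear Griess range, which extends to about 100 μM.

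Extract phenolics could compete for nitrite during the assay. If roughly a tenth to a fifth of the extract is isoflavone of about 400 g/mol, the wells contain some 12 to 25 μM, comparable to the missing nitrite. However, these compounds react little with nitrite in neutral medium, and on acidification they face sulfanilamide at tens of millimolar, roughly a thousandfold excess. They are unlikely to divert half the signal, and any extract colour would add absorbance rather than remove it.

The table entry is therefore 50% inhibition, from 100 × (42 − 22)/(42 − 2), labelled as inhibition of LPS/IFN-γ-induced nitrite accumulation at 24 h with 50 μg/mL extract. It should be calculated within each preparation and reported as the mean and spread of the three, with a note that TNF-α and cell protein were unchanged.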